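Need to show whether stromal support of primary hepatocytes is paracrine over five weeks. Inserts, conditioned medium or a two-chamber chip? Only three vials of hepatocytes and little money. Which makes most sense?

I'd use hanging 0.4 µm inserts. They are cheap, need few hepatocytes and allow continuous exchange in both directions. Conditioned medium is the better follow-up, since a positive result is persuasive but a negative could just mean the factor is unstable. A chip is only worth the cost and learning time if flow is part of your question.

Seed hepatocytes on collagen I in 24-well plates at confluence, usually 350,000 to 400,000 viable human cells per well, or roughly half that for rodent cells. A vial yielding five million human cells covers these four groups in triplicate:

- Hepatocytes under an empty insert give the baseline decline.
- Hepatocytes under a stromal insert test paracrine support.
- Direct co-culture with the same stromal number shows whether these cells can support this lot at all.
- Hepatocytes under a Matrigel overlay show how the benefit compares with matrix alone.

Add stroma-only wells for background. Prepare inserts two days ahead, and growth-arrest the stroma in both co-culture groups if it divides quickly, so it doesn't exhaust the medium. Use the same medium and volume throughout, changing it every one to two days.

Freeze a 24-hour medium sample twice weekly for albumin and urea, so the same wells give the whole time course. Measure CYP3A activity at weeks one, three and five if funds allow.

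Over several weeks, fibroblasts can escape even a 0.4 µm insert. Yours may not, so check the floor under stroma-only inserts weekly, and test the hepatocyte layer at harvest for a marker unique to your stroma, such as species, sex or a stable label.

If inserts match direct co-culture and the stroma stayed put, soluble factors are sufficient. If only direct co-culture works, support probably needs contact, matrix or very short-range signals. Partial rescue is quite likely, and hepatocytes alone will probably fade within two weeks.

Use the first vial for this comparison and wait two weeks before thawing another, so you can correct any problems. The other two provide repeats, ideally from different donors. If inserts work, replace the overlay group with filtered conditioned medium mixed 1:1 with fresh. Before thawing anything, check that your stroma tolerates the hepatocyte medium for a couple of weeks.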